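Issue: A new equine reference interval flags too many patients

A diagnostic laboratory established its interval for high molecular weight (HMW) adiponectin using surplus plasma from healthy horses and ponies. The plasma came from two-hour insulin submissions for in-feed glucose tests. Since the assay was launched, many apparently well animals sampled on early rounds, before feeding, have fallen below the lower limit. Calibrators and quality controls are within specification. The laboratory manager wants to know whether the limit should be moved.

Rebuild the interval from pre-meal samples, and stop applying the current one to resting patients. Two hours after a glucose meal, HMW adiponectin is commonly around 20–50% above its resting level. Limits derived from that plasma are therefore likely to be too high for unfed animals, however well the assay performs.

1. Audit the reference samples for time and type of last feed. Exclude those taken after dextrose and those whose history is unknown.
2. Retrieve the matching baseline insulin tubes, if they were kept, and assay those with suitable feeding histories.
3. Make up the numbers with healthy animals held off hay and concentrates for at least three hours. If a glucose test is planned, draw adiponectin, insulin and glucose immediately before the meal. The two-hour draw is for insulin and glucose only.
4. Recalculate the limits by your usual procedure, and review the flagged reports.
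5. Measure the bias locally. For donors with both tubes from one day, subtract the baseline result from the two-hour result. Assess the differences with a Wilcoxon signed-rank test and see whether they are large enough to explain the gap between donors and patients.
6. Print the same collection conditions on the submission form. Request a resting sample whenever post-test plasma arrives, because it can conceal a low concentration.

Simply lowering the limit by a set percentage is unsafe. A sizeable minority of animals show no increase, while mares, ponies and lighter animals tend to show larger ones, so the meal can alter the spread as well as the centre of the distribution.

Low-sugar forage seems to have little effect, although evidence is limited, and clients should sample before grain or lush grass. The effect of syrup tests and the duration of the rise are untested, so do not offer a waiting period after testing as an alternative.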